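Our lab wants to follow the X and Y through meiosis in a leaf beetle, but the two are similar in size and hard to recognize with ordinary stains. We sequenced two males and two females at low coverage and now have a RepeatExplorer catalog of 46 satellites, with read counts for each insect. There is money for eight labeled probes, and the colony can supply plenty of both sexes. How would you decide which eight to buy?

Most people would sort by male/female abundance and buy the top eight. That can discard your best markers. The ratio is R = (A_male + X + Y) / (A_female + 2X), with A standing for all autosomal copies. When A is large, even a bright Y block barely moves R. A satellite at the tip of X and the middle of Y may show no bias at all. Meanwhile, the leading family could be an autosomal cluster that happens to be longer in your two males. Demanding a large read excess won't exclude it, since such clusters can differ by megabases.

First, divide the counts by library size and compute R.

Second, protect at least four purchases from that ranking. Look for satellites on the sex chromosomes of related beetles, then for any in a supercluster with ribosomal DNA, particularly if silver staining puts a nucleolar organizer on the sex pair. Fill this group with clear tandem repeats, drawing on both your largest families and middling ones, around 0.1–0.25% of the genome. Ratios near 1 are welcome here. Only hybridization will tell you whether the largest are diagnostic, dispersed or on all centromeres.

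Third, spend up to four purchases on biased families: R ≥ 2, no female reads or R < 0.75. Work downward by abundance in each direction. Don't discard a strongly male-biased family for falling below 0.02%, because it might mark Y alone.

Finally, examine several beetles of each sex, including the sequenced ones if you saved preparations. Note which arm carries each signal, where it sits, how many sites there are and how bright they look. Orient shared signals with a second probe in another color, and check that X polymorphism isn't misleading you.

These proportions have little evidence behind them, and the advice on rare families has the least, so let your slides decide. A young XY pair may lack any distinguishing satellite.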